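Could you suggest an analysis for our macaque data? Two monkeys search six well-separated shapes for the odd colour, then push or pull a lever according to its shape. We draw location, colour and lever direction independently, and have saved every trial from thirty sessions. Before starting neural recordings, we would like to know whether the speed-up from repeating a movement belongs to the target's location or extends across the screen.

First, estimate each monkey's different-location repeat benefit at lags one to eight in one regression, allowing for colour and position history. Test lag one, a prespecified older window and their difference. Consecutive trials alone can suggest a purely local effect while older movements help elsewhere. Support for this is limited even in people, so treat it as an open question.

Next, sum past response matches (±0.5), weighted by λ^(lag−1) and a spatial factor. Compare AIC with that factor constant, zero except at the same location, or exp(−distance/σ), fitting λ and σ. Check the winner against the observed lag profile.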